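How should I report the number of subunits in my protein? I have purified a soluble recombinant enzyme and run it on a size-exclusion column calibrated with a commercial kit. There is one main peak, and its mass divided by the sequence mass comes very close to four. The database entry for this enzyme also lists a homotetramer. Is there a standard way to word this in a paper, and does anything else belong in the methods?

Best answer: Report an apparent mass and call the tetramer provisional until you have weighed your own variant independently of shape.

Elution measures hydrodynamic size, and calibration alone can leave about 25% uncertainty. Elongated particles read high, compact or dissociating ones read low, and rapidly exchanging species share a peak. A hexamer can therefore land just where you expect four subunits. The database may describe another variant or miss assemblies present in solution. The first three steps matter most.

1. Align your actual sequence with that of the published structure, watching for cysteines. A single difference between strains can change the dominant assembly, although this seems uncommon and needs testing in your protein.

2. Run SDS-PAGE with and without reductant. Disulfide-linked dimers can build larger complexes, so if you see them, compare native masses with and without DTT or remove the cysteine.

3. Weigh the species, preferably in two ways. Native mass spectrometry covers roughly 0.2–40 µM, needs volatile buffer and gives only relative abundances. Mass photometry works near 100 nM in most buffers but misses species below 30–40 kDa. Multi-angle light scattering removes shape bias but averages unresolved species.

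4. Change the concentration and the waiting time after dilution. Shifting proportions indicate equilibrium, and for dimerisation Kd = [monomer]²/[dimer]. Fixed proportions of coexisting species suggest covalent or kinetic trapping.

5. If you collect small-angle X-ray scattering, fit the whole curve as a mixture, including assemblies absent from the crystal. Forward scattering gives only an average and inherits concentration errors.

6. Treat AlphaFold Multimer models as candidates. Try several copy numbers and inspect those with ipTM above 0.85 for clashes or incomplete symmetry. It can miss hexamers and cysteine effects.

Check agreement at comparable concentrations, then report each species with its concentration, buffer, redox state and sequence variant. You may well have a simple tetramer.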